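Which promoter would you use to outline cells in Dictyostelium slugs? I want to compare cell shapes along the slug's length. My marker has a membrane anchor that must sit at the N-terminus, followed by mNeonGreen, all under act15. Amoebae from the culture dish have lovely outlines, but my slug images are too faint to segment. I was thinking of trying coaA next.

Bright amoebae can give faint slugs when mNeonGreen's C-terminus is left free, perhaps because development triggers its degradation. Switching to coaA will not cure that. Ordinarily you could put mNeonGreen first and its partner second, but your anchor needs the front position. Build anchor-linker-Achilles instead, and image at 488 nm through your GFP emission filter.

This does not seem to happen in every lab, so test the old and new markers together, keeping the vector, promoter and exposure constant. If Achilles keeps much more of its growth-stage brightness in slugs, the tag was the likely culprit.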